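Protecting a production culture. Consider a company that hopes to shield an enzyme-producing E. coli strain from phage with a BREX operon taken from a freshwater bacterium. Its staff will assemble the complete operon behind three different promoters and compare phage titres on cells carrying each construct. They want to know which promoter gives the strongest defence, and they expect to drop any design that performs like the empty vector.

Such a comparison measures the promoters only if the genes behind them are intact. With BrxL-mutant assemblies of the Acinetobacter sp. 394 operon on pACYC, routine recovery in DH10B can yield almost nothing but inactivated copies, while direct recovery in ER2683 yields sound ones. The host is the leading suspect, although assembly quality may also explain this. A different operon therefore calls for a check, since checking only the promoter junction could condemn a good design for a distant defect.

First find a strain in which the unmodified operon retains its sequence and activity. Introduce each assembly directly into it, and sequence the entire plasmid from several colonies. Keep master stocks there. After moving verified plasmids into the production strain, sequence them again, because that host cannot be presumed safe either.

Titre the phage on at least three independent cultures per design, alongside the unmodified operon and empty vector. Fold protection is the empty-vector titre divided by the design's titre. Select the most protective promoter among the constructs that remain intact in the production strain.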